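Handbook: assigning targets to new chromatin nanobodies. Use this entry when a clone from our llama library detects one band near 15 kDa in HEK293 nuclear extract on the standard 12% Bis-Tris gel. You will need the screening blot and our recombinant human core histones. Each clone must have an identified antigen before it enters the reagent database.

Most people first try each histone separately, which misses clones that need the H2A–H2B dimer.

1. Run H2A+H2B and H3+H4 beside the individual histones, because even a clean extract band may contain reassociated partners.
2. Match each histone's load throughout, so quantity cannot explain differences.
3. Reuse the screening conditions to preserve band overlap.
4. If only a pair reacts, overlay each blotted subunit with partner or buffer, then wash and probe, to test whether the partner restores binding.
5. Compare complexes and subunits by ELISA, which provides confirmation without electrophoresis.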